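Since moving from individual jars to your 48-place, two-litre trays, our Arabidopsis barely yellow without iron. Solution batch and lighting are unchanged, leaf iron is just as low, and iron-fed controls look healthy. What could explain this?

My best bet is that crowding leaves each plant less manganese and zinc. A full tray gives each only about 40 mL. Iron starvation induces IRT1, which also imports both metals, and their accumulation appears to worsen yellowing. Crowded plants take up less and can stay green despite low leaf iron.

- Check leaf manganese and zinc first. Lower levels than in minus-iron jar plants would support this, though other effects of crowding may contribute.
- Phosphate depletion can also mask chlorosis, even with healthy-looking controls. Compare fresh and spent solution using a molybdate blue assay, and look at leaf phosphorus if you have ICP figures. If it has dropped substantially, renew every two days or use fewer plants.
- Slower growth from crowding or poor aeration could also weaken the symptoms, because yellowing develops in newly expanding leaves. Compare rosette weights with your jar plants. If they are smaller, thin and aerate.

Stray iron from the trays is unlikely, since leaf iron is just as low.

Next run, compare minus-iron trays of 48, twelve and five plants, with normal manganese and zinc and the same renewal schedule. Include a few jars and density-matched iron-fed controls, and measure chlorophyll in young leaves. If phosphate was low, add a full tray with phosphate alone topped up every two days. If you just need the phenotype back quickly, match the volume per plant that you had in the jars, or allow 100 to 400 mL each.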